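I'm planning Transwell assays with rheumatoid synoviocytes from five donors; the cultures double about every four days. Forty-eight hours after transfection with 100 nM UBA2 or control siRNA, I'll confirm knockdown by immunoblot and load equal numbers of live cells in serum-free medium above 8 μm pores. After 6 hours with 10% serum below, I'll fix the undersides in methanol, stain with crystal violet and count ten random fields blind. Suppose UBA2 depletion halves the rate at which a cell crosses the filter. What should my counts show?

The underside count reflects the number of cells loaded and the fraction that cross within 6 hours. A growth or survival effect of UBA2 depletion could distort it, but with a four-day doubling time, cell numbers rise only about 4% during the assay. Even complete arrest would barely alter a twofold difference. Loading equal numbers of live cells removes differences accumulated during the preceding 48 hours, and substantial additional death within this short window is unlikely.

Saturation could also narrow the difference, because the pool of cells above the filter shrinks as they cross. In a simple constant-rate model, if 20% of control cells cross, halving the rate gives about 11%, a ratio of 0.53. If 50% cross, it gives about 29%, a ratio of 0.59. Hiding the effect would require most control cells to have crossed well before fixation, which is unlikely for large, adherent synoviocytes that must attach, spread and squeeze through 8 μm pores in 6 hours. Their adherence also keeps them on the underside, where they will be counted.

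The UBA2-depleted filters should therefore show about half as many stained cells per field as the matched controls, roughly 50–60%. A control averaging 80 cells per field would correspond to roughly 40–48 after knockdown. Absolute counts will differ among the five donors, but the within-donor ratios should cluster near one half and fairly reflect the slower crossing.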